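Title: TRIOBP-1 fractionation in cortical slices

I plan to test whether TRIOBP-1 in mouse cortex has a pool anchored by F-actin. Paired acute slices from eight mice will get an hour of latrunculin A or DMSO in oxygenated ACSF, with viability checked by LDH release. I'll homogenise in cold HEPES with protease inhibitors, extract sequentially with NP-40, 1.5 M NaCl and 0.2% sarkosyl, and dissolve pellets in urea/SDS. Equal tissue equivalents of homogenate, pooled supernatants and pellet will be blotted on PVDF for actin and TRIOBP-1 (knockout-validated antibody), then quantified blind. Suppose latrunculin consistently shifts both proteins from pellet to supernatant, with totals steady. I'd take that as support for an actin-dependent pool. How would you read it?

A pellet that survives NP-40, high salt and sarkosyl can contain aggregates as well as cytoskeleton, and TRIOBP-1 can aggregate, so finding it there would say little about actin. Your inference, however, rests on a change between paired slices after latrunculin. Aggregates unrelated to actin should contribute similar background to both arms and would not readily explain the two proteins moving together.

The extraction is also harsh, and without stabilisation it may dismantle labile filaments or strip off their partners. That would make a negative result hard to interpret. In the outcome you describe, though, enough latrunculin-sensitive material has survived in the controls to reveal a difference. Such losses, like incomplete drug penetration into the slice, would tend to understate the pool. Pooling the supernatants hides which step releases the protein, but your claim does not depend on that.

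Tissue injury or proteolysis could also reduce the pellet signal. Comparable LDH release would argue against gross toxicity, while steady totals and a matching gain in the supernatant argue against degradation or poor pellet recovery. Loading tissue equivalents avoids normalising to something the drug redistributes, and knockout validation makes a mistaken band unlikely.

The step your controls see least well is what happens after homogenisation, when TRIOBP-1 could associate with surviving filaments. I cannot exclude that, but binding newly acquired in diluted lysate would have to withstand both 1.5 M salt and sarkosyl, making it a less likely explanation. TRIOBP-1 could also be retained through another protein in an actin-supported structure, but that still counts as actin dependence.

I would go ahead as planned and read that result as you do, as support for an actin-dependent pool. I am fairly confident that the risk of being misled is low, since you are claiming neither direct binding nor the pool's size in living cortex.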